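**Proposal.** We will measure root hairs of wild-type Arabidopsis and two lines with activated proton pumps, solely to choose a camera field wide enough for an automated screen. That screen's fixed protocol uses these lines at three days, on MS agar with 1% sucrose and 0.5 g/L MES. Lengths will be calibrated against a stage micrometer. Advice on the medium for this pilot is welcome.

**Review.** Scale error is the usual worry when transferring measurements between instruments, but the micrometer covers that. I paused longer over roots that expel protons into unchanged agar. A retained product can act on its producer, and on this recipe activated lines acidify their surroundings enough to shorten their own hairs. Stronger buffer reverses their ranking against wild type. That misleads anyone who reads length as the pump's direct effect on elongation.

You, however, only need to know how far the hairs will extend under the screen's fixed conditions. Any shortening in the pilot will also occur in the screen, so it belongs in your estimate. Use the screen's ordinary medium, with 0.5 g/L MES, measure at three days, and choose a field that accommodates the longest hairs.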